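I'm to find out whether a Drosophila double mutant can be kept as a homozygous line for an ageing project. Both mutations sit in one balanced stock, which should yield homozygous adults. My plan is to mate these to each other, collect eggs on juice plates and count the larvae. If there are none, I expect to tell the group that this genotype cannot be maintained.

All those parents would share one source. In C. elegans, mus-81; him-6 leaves no viable progeny from nT1 stocks but breeds from hT2 stocks. I don't know that my flies would do anything similar, but extra plates from one stock couldn't show me.

So I'll report any zero with the stock and balancer named. Then I'll outcross, recover homozygotes from balancer-free heterozygotes by genotyping, and score about ten females' eggs beside the originals, rearing any larvae. If that line breeds, we'll use it. I'll rule the genotype out only if both routes give nothing.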